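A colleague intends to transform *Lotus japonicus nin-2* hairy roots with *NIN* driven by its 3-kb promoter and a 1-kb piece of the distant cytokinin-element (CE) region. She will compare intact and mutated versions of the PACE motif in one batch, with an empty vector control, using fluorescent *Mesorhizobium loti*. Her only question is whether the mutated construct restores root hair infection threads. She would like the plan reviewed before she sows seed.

The 1-kb fragment is suitable for this job. Its length would matter if she were asking whether PACE is needed to form nodules. Those still develop when mutated PACE is paired with a 5-kb CE region, whereas they look to be absent with 1 kb, an impression from images that lacks total nodule counts. For that question I would ask her to use the longer piece.

Her readout, however, is root hair infection threads. Mutating PACE removes all or nearly all of them with either fragment, so recloning would cost time and give her the same answer.

She should count threads on transformed roots at the same time point in each group, and check that the intact construct restores them while the empty vector does not. If the mutated construct then gives few or none, she can conclude that it needs PACE to restore root hair infection. That statement belongs to the construct, since deleting PACE at the native locus only reduces threads. I recommend going ahead as planned.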